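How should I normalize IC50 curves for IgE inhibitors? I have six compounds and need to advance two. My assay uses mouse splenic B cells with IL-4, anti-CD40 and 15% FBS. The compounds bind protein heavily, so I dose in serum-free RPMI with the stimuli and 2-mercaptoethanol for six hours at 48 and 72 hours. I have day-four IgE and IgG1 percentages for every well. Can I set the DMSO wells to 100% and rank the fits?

Repeat the assay with about 100 ng/mL corticosterone or dexamethasone in the dosing medium before ranking anything. FBS provides glucocorticoids that promote IgE switching, and your two gaps are long enough to reduce it. Your DMSO wells are therefore likely to represent a weakened response, even if their IgG1 is perfect. Normalization cannot repair this, because a compound that blocks the steroid's contribution may look weaker when part of that contribution is already gone.

1. Split each mouse's cells into continuous serum, your current serum-free schedule, and that schedule with several steroid doses. Include 100 ng/mL, which is about 290 nM corticosterone or 255 nM dexamethasone. Avoid B-27, whose albumin may bind your compounds.

2. Keep the stimuli present, equalize washes and solvent, and wash cells back into serum medium after each exposure.

3. At 96 hours, strip receptor-bound IgE with 0.1% trypsin for one minute. Quench with cold serum, fix, and stain intracellularly for IgE and IgG1.

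4. Work out IgE recovery as (steroid wells − plain serum-free wells) / (continuous-serum wells − plain serum-free wells). Pick a dose near one. The highest IgE is not the goal, since steroid can overshoot, and dexamethasone can also nudge IgG1 upward.

5. Check the cause by pulsing cells in complete medium with nontoxic mifepristone, a glucocorticoid receptor antagonist. IgE should drop while IgG1 holds.

6. Rerun the curves with the chosen steroid dose in every compound and DMSO well. Now set DMSO to 100%, fit, and rank.

7. Test your finalists without steroid too if mechanism matters. Some compounds lower IgE by blocking the steroid's effect, as IκB kinase inhibitors do.

The ranking will apply to mouse cultures. Do not assume that it holds for human cells or baseline IgE in animals.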